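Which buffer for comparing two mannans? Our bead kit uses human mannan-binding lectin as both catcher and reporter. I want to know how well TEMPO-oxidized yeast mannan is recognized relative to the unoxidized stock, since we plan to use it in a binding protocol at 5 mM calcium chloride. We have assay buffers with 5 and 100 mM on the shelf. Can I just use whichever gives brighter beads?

No, because that choice changes the answer. Oxidized mannan reads lower than native, and 30 or 100 mM calcium chloride brightens only the oxidized one, though never enough to catch up. Why is still an open question, and picking the brighter buffer could hide a loss that matters in your protocol. Make a 30 mM buffer as well, and titrate both mannans to below saturation in all three. Use matching washes, detection buffer and blanks for each. Report the lot as a buffer-dependent difference if the gap shifts, and judge your material at 5 mM.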